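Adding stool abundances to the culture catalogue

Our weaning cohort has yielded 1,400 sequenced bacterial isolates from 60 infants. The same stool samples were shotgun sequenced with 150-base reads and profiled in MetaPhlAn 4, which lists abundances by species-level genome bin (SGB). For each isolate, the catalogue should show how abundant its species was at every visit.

1. Ask MetaPhlAn what it calls isolates from every bin, however strong their genome matches. It detects marker genes, so an entire bin can appear under another SGB, and joining by nearest genome would give false zeros or another bin's abundances. Steps 2–4 set this up.

2. Form provisional bins with FastANI against SGB centroids from the profiles' database release. Accept best hits above 94% identity and 30% aligned fraction, our working cutoffs.

3. Pick three to five random isolates per bin, plus every failure. That number is untested, so sample more if in doubt.

4. Simulate 150-base reads from each genome separately with ART at tenfold coverage. Profile them with the cohort's version, database and settings, so the labels are comparable. Several substantial hits suggest contamination or ambiguous markers.

5. Keep agreeing labels, and relabel a bin when all tested members receive the same alternative. Mixed results require profiling every member and deciding individually.

6. Rescue FastANI failures with their MetaPhlAn label, excluding those neither tool assigns.

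7. Record both labels and your choice. Join on the printed identifier, including any group suffix, or rows will go unmatched.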